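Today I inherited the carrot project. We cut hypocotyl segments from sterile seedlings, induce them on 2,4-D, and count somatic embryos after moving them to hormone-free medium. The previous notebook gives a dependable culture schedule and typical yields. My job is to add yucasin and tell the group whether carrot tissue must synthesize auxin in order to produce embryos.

Before I trust a fall in embryo number, I need to know that the segments are alive. Newly excised Arabidopsis embryos can all die if they go directly onto yucasin, yet survive if they first have a day without it. If carrot does the same, I could report an absolute need for auxin synthesis when I had merely killed my material. Vigorous solvent controls would give me no warning.

I cannot assume that it carries over. The observation comes from one lab, without doses or an explanation, so I will begin with a survival pilot.

First, I will cut one batch of segments and start some on yucasin, some on solvent and the rest on plain induction medium. A day later, the plain group will be divided between yucasin and solvent, and the others will move to fresh plates of what they already had. Everything is then handled equally. I will hold DMSO at 0.1% and try 50, 100 and 150 µM, adjusting these Arabidopsis doses if necessary.

Second, I will photograph the segments regularly and record survival and growth. Pale carrot tissue can be healthy, so I will use a viability stain on doubtful pieces.

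Third, I will choose a start time that preserves survival. If even the delayed segments die, I will try less inhibitor or a longer wait. I also need to check when embryogenic development begins in carrot, so that treatment comes before it.

Fourth, I will run our normal induction and hormone withdrawal, then report embryo yield alongside survival. A zero with unknown viability gets repeated.

Last, I will see whether L-kynurenine reproduces any reduction and whether IAA reverses it, titrating both. Even then, I will be cautious about initiation, because auxin made before treatment or despite it could have contributed.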